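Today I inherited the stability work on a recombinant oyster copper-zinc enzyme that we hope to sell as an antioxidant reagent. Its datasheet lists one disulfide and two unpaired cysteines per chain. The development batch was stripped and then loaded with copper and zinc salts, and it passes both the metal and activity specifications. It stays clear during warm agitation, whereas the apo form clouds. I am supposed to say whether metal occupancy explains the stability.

I need to know whether loading changed anything besides occupancy. Copper can oxidize unpaired cysteines, and neither specification would reveal that. In human SOD1, reconstitution can exaggerate protection, although the link to oxidation is only correlational. I will have to test our enzyme directly.

My most useful control is unstripped material carrying the metals it acquired in cells. I'll measure its occupancy, then label it alongside the apo and loaded batches: 0.5 mg/ml protein, 3 mM fresh 5 kDa maleimide-PEG, 1% SDS, pH 7, three hours at 37 °C. Fewer upward shifts on SDS-PAGE than in unstripped material would indicate lost thiols. I would follow that by looking for +32 or +48 Da by intact mass, and by relabeling after adding and removing reductant.

Next I'll find a stress that aggregates the unstripped enzyme and apply it to the loaded batch, before and after stripping it again. Preserved thiols and returning aggregation would let me credit the metals. Otherwise, my answer must rest on unstripped versus apo enzyme, with actual occupancies stated.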